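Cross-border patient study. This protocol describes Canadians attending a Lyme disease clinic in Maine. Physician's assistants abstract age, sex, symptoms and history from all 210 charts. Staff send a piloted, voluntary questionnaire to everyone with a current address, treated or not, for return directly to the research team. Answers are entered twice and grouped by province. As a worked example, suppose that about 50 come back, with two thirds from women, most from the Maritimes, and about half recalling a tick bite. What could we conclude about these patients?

With about 50 replies from 210 patients, the first thing I'd weigh is whether those who answer differ from those who don't. Women often return health surveys more readily, and people who have moved will be missed. For the female majority to disappear, though, women would have to make up 45% or less of the other 160 patients, against 67% of respondents. That needs women to reply at about twice the rate of men, which is more than I'd expect. A Maritime majority is also just what geography predicts for a Maine clinic. Better still, you have sex from every chart and province from the addresses, so you can check both directly.

Tick bite recall is a little softer. If only 30% of nonrespondents recalled a bite, the overall figure would be about 35%. However, willingness to reply probably depends more on illness and experience of care than on remembering a tick, and inviting both treated and untreated patients, with replies bypassing the clinic, limits the obvious pressures. I'd expect any shift to fall within the sampling uncertainty, which is roughly 14 percentage points either way. The chart histories offer a comparison wherever bites were recorded.

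You could reasonably conclude that this clinic's Canadian patients are mostly women, come mainly from the Maritimes, and often recall a tick bite, with about half of respondents doing so (roughly 36 to 64%). I'd expect the full charts to show much the same picture. Report the chart figures for all 210 where available, with respondents and nonrespondents side by side, and pool provinces with very few replies. These findings describe people attending this clinic, and they don't establish who had Lyme disease, where any infection was acquired, or how common it is in Canada.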